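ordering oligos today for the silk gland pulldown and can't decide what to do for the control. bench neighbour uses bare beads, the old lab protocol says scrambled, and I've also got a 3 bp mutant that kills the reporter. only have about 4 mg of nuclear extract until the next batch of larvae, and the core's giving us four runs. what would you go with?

Go with the 3 bp mutant. It keeps nearly all the same background binders as your wild type, so whatever drops out is tied to the bases you know matter. Scrambling changes every site in the oligo and can create new ones, while bare beads miss the general DNA binders that make up most of the background.

I'd spend the four runs on two wild-type and two mutant pulldowns, each done separately with about 0.8 mg of extract. That leaves 0.8 mg for gel shifts and mishaps. Duplicates won't give you strong statistics, but they will give you a shortlist.

Order matched 30 to 40 bp duplexes with the site central and a 5′ biotin-TEG on one strand, HPLC purified. Add unlabelled versions today too, and check that the mutation hasn't created an obvious new motif. Before committing the extract, run a shift with about 5 µg per lane. A 50 to 100-fold excess of cold wild type should remove the band, while the mutant should leave it. That matters because killing a reporter doesn't always mean killing binding. If both compete, scrambled becomes the better control, provided it doesn't compete too, so it's worth adding if delivery is slow.

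For each pulldown, start with 50 to 100 pmol of duplex on 30 to 50 µl of streptavidin magnetic beads. Bind for one to two hours at 4°C in 100 to 150 mM salt with about 20 µg of poly(dI-dC), wash four times, and finish without detergent. Keep the flow-throughs, as a shift showing depletion by wild type alone tells you it worked before you spend any runs.

Ask the core for on-bead digestion and label-free quantification, and chase proteins enriched in both pairs. If they offer TMT or dimethyl labelling, you could fit triplicates at 0.55 mg each into your allowance. Spin the thawed extract hard just before binding, because residual silk protein can clump the beads.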